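A high reading on a dopamine transporter scan looks like good news, yet it may partly reflect a small head. Stretching the image to a standard template leaves the target region oversized, so a fixed count of the brightest voxels captures only its intense core.

Choice experiments invite a similar slip. Picking the less valuable option is scored as exploration, but after rewards reverse, anyone clinging to a former favourite does just that. In each case an incidental trait passes for the property under study.

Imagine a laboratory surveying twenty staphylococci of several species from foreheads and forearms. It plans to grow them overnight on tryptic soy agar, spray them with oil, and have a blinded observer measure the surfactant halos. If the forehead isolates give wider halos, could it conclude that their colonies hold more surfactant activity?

Again the groups may differ in a second ingredient of the score, which would flatter whichever has more. In place of head size or habit, we have the ability to cross agar. Staphylococcal surfactant peptides, the phenol-soluble modulins, vary, and poorly soluble ones probably stay put. Forehead isolates might merely make better travellers.

The evidence is thin, but the widest halo need not mark the most active colony, so every isolate needs a drop test too. Vortex an unsprayed colony in 500 µL of water, set 20 µL on Parafilm, and measure its spread after a minute against water and 1% SDS detergent. Claim more active forehead colonies only if their drops are also wider.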